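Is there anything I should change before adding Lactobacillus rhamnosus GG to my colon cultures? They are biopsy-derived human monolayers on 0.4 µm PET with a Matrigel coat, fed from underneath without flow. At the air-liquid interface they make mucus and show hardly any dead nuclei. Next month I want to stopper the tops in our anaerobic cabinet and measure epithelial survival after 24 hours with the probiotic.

Keeping the inserts that worked in air is the natural choice, but they tend to develop holes once the top goes anaerobic, and even a probiotic can then cost you most of the sheet.

Use 8 µm PET plus a bonded, dried collagen I film. You need both, as cells won't close over the large-pore membrane alone.

1. Give the membrane 5 minutes of plasma and an hour in 5% aminopropyltriethoxysilane. Wash, add 1% glutaraldehyde for 30 minutes, and air-dry.
2. On silicone, set 200 µL of neutralized 1 mg/mL collagen in a 12 mm mold (37 °C, 30 minutes).
3. Unmold, dry for at least 5 hours at 40 °C, and rinse three times.
4. Tape it to an oxygen-impermeable insert, disinfect with 70% ethanol, dry, rinse, and apply 1% Matrigel.

This hasn't been widely replicated, so take both insert types through your entire exposure. Scan the whole membrane afterward. Detached cells leave no nuclei to stain, so your dead-cell percentage can look fine despite holes.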